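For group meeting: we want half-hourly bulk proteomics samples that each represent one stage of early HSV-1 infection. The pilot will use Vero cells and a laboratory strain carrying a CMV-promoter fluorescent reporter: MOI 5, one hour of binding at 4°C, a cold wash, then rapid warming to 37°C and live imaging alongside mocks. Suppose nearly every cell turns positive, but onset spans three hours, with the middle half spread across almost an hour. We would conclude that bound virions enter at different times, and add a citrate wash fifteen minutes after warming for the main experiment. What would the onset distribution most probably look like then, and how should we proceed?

I want each sample to represent one infection stage, but the pilot records when fluorescence crosses a threshold. Between warming and that moment come penetration, capsid transport, genome release, transcription, translation and fluorophore maturation. Citrate inactivates virions still outside, so it only helps much if penetration causes most of the spread. Neither the imaging nor the mocks test that.

Could it be true here? HSV-1 enters Vero cells by fusion at the surface, and prebound virus mostly penetrates within tens of minutes of warming. That seems too quick to explain three hours. Rapid warming makes temperature lag small, and secondary infection comes too late. Maturation mostly adds a shared delay. But at MOI 5, cells receive different numbers of genomes, and they differ in cell cycle phase and readiness to transcribe them. Even simultaneous entry could therefore give widely scattered onsets.

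The wash would remove some late entrants, but also lower the effective dose. Cells with fewer active genomes tend to cross the threshold later and less uniformly, offsetting any tightening. There is also the question of whether a CMV promoter tracks the native viral program cell by cell. If it adds its own noise, the infection could be better synchronized than it looks.

So I expect, with fair confidence, a distribution nearly as broad after citrate, with the middle half still spanning roughly an hour, possibly shifted later and with fewer positive cells. Neighboring half-hourly samples would probably contain overlapping stages.

Before the main experiment, I would repeat the pilot with and without citrate, fixing imaged wells at intervals and staining for ICP4 and ICP8 to see whether reporter onset tracks viral stage. Unless that shows real tightening, I would omit the wash and run the bulk series as population averages by time after warming, dropping the claim that each sample is one stage.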